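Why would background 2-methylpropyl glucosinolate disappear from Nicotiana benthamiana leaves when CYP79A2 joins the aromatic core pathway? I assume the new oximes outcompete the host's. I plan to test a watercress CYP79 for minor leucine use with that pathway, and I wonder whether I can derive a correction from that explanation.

The background does disappear, and it probably comes from host oximes, but competition is only one possible cause, alongside the burden of extra Agrobacterium or protein.

So derive bounds without a mechanism. Your mean M equals enzyme output plus surviving background. Unless host production rises, that survivor lies between zero and the no-CYP79 mean B. Output therefore runs from max(0, M − B) to M, before sampling error, and subtraction gives only the bottom.

Report unsubtracted values beside no-CYP79 and CYP79A2 controls, state the pathway, and call leucine unresolved if M equals B.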